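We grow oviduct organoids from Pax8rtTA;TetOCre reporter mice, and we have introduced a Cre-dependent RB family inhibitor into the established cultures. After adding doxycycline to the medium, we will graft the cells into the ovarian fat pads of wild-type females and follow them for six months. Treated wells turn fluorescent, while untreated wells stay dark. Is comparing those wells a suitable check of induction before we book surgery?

Comparing treated and untreated wells is the usual first check, and it is the right one here. This driver causes trouble when a whole mouse carries it together with a conditional RB family inhibitor, because thymic epithelium can recombine without doxycycline and overgrow. Your inhibitor was added in culture, and your recipients are wild type, so no animal's thymus carries that combination. Count the fluorescent fraction in replicate wells under both conditions, confirm that inhibitor expression follows treatment, and go ahead with the grafts.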